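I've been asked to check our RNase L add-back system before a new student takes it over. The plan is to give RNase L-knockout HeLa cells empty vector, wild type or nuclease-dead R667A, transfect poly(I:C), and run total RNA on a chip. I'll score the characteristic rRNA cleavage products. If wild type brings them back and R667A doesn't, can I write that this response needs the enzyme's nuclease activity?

My conclusion would rest on one dead mutant failing to rescue, so I should think about when that is unsafe. It is unsafe for a downstream phenotype that the protein might control without cutting anything. In prostate cancer cells depleted of RNase L, R667A doesn't restore suppression of migration, yet the apparently inactive activator-contact mutant Y312A does. That's only one mutant, but for a migration project I'd want differently disabled variants, activity measurements in those cells, and a nuclease-domain deletion in a knockout.

What am I scoring here, though? The bands are cut RNA, so my readout is the catalysis itself. A protein that kept all its binding partners but couldn't cleave would still leave the rRNA whole. Even Y312A shows no cleavage in poly(I:C)-stimulated HeLa cells. Extra variants wouldn't change my answer.

I do need the ordinary controls. I'll include mock-transfected wells to reveal degradation from handling, and blot to confirm that R667A is as abundant as wild type.

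I'll run the three constructs as planned. If only wild type restores the bands, I'll write that the response requires RNase L nuclease activity.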